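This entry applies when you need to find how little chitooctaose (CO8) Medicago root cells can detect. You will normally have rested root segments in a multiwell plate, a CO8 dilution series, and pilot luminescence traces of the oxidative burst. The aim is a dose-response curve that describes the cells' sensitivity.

Keep the chitinase inhibitor acetazolamide present throughout CO8 exposure. Otherwise, roots can digest about half the dose in 10 minutes and seem less sensitive.

1. Pretreat with 1 mM for 30 minutes to inhibit enzymes already present.
2. Add CO8 together with 1 mM inhibitor, because secretion continues even after rinsing. Slower digestion gives stronger bursts and earlier, more sensitive calcium responses.
3. Read immediately, because the burst comes early.
4. Fit a solvent-matched series separately to show the inhibitor's effect. Report both EC50 values as apparent, since protection is partial.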